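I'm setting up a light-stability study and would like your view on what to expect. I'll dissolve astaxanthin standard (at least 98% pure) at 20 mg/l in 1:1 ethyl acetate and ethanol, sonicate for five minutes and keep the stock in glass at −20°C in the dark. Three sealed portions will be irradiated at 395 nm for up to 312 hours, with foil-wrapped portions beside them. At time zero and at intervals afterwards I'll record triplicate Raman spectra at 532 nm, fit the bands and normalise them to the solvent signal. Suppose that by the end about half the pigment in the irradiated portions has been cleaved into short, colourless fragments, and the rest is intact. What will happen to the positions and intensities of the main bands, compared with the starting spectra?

I start with what 532 nm light picks out. It falls on the edge of astaxanthin's absorption, so the intact conjugated chain is strongly resonance enhanced. Could the fragments pull the bands upward, given that shorter polyenes have higher C=C frequencies? They would need to scatter comparably to the parent, but colourless fragments are far from resonance and should be orders of magnitude weaker. At this concentration I would not see them.

I also wonder about self-absorption, since bleaching lets more light in and out. The solvent bands experience nearly the same attenuation, though, so normalising cancels most of it, leaving a small error with a shallow, consistent focus. Some cis isomers could form among the survivors, but I would expect a few wavenumbers of shift at most, with modest intensity effects.

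So I expect the main bands to stay essentially where they started, near 1520, 1157 and 1007 cm⁻¹, and to fall together to roughly half their initial solvent-normalised intensities. Their ratios to one another should barely change, with no prominent new bands. The foil-wrapped portions should remain close to the starting spectra.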